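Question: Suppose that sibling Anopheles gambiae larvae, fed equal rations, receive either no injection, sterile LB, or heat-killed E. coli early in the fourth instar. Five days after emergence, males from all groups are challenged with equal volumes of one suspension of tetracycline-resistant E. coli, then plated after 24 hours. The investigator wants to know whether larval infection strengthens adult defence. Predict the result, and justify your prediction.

Model answer: Unequal challenge doses could create spurious differences, but every group receives the same volume of one suspension.

The important point is that an ongoing process is being modelled by a passing exposure. The imitation may present many of the same molecules, but it will miss any consequence that depends on their continued presence. Here, a real infection carries through the pupa, while dead cells are probably degraded along the way.

All three groups should therefore have similar loads, inviting the mistaken inference that larval infection does nothing. In fact, although heat-killed E. coli confers almost no adult protection, live E. coli lowers male loads by about 80%. Undegradable beads are also effective, so persistence is the likely requirement, though the evidence is slim.

To answer the intended question, the investigator should inject live, tetracycline-sensitive E. coli, at about 34,000 colony-forming units in 69 nL, and count the challenge on tetracycline. The original groups should remain as comparisons, joined by larvae given 1 µm microspheres to test a stimulus that lasts without living.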